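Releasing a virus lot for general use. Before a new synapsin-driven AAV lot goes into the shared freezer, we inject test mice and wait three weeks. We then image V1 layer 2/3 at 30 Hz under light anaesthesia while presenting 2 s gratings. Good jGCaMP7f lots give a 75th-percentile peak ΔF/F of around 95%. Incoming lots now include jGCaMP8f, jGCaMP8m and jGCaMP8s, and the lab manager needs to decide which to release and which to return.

Grating peaks do not follow single-spike sensitivity. All three newer indicators beat jGCaMP7f on one spike, but 30 Hz frames miss brief maxima, and fast decay probably reduces summation.

1. Process every lot identically, using five trials, 0.7 times neuropil subtraction, a 0.7 s prestimulus baseline and preferred-grating peaks. Different processing changes the score.
2. Multiply the old benchmark by about 0.4 for jGCaMP8f, 0.85 for jGCaMP8m or 1.9 for jGCaMP8s, giving roughly 40%, 80% and 180%. A shared target would reject good 8f lots and pass poor 8s lots.
3. Select cells by an evoked increase on one-way ANOVA at P < 0.01, because amplitude floors penalize 8f.
4. Base rejection limits on per-mouse scores from a trusted lot of that indicator. The factors are rough centres resting on limited evidence.
5. Before returning a fast-indicator lot, compare 120 Hz narrow-field peaks with every fourth frame, including blanks to account for noise. This shows how much sampling costs.
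6. Remeasure the factors whenever stimulus, frame rate or preparation changes, since they depend on those conditions.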